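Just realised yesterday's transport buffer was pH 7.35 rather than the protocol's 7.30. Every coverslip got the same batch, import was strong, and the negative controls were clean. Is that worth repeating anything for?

No, there's nothing to repeat. A difference of 0.05 pH units is about the ordinary variation you get from meter calibration and temperature, and import assays are routinely run at pH 7.3 to 7.4. Every coverslip had the same buffer, so your comparisons hold, and strong import with clean negatives shows that the assay worked.

Record the actual pH in your notebook and use the data as you normally would, including alongside replicates done at 7.30. You can keep using the rest of that batch without adjusting it.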